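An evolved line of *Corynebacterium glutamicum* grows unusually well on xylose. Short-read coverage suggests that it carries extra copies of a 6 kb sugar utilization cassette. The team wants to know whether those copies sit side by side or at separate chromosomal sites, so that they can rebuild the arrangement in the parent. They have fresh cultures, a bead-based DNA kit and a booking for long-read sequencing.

**1. What does locating the copies depend on?**

Reads must cross a whole cassette and reach the sequence on both sides. Beads can leave pieces of just 2–8 kb, so few would do that. Simply switching to detergent is unlikely to open these cells.

**2. How should the team obtain suitable DNA?**

They should add Zymolyase. Its yeast glucan target is missing here, but the preparation also carries protease, the plausible though unproven reason it helps. Suspend cells from 25 ml of overnight culture in 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Allow 30 minutes at 50°C and then 3 hours at 37°C. Extract gently with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

**3. What must they check before trusting the arrangement?**

The recipe has little testing across strains, so they should look for roughly 20 kb DNA on a gel. Reads can be much shorter than the input, so each proposed placement also needs reads that actually span it.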